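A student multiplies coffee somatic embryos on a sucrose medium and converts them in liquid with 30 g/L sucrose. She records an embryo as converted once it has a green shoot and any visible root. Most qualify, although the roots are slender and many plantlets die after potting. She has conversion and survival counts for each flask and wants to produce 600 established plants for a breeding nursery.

These counts arise at two successive stages. An embryo first becomes a plantlet while fed by the medium, and that plantlet must then support itself in soil with the roots it has built.

**Question 1. Why can conversion look good when survival is poor, and what should she suspect first?**

A threadlike root and a sturdy taproot earn the same score, so her count hides root quality. She should first suspect the conversion sugar, because one that suits multiplication may not suit root development. In black pepper, 3% sucrose leaves weak taproots, with about half the plantlets likely to die, whereas 3% glucose gives strong roots and few losses. That guidance has a narrow evidence base, and some species prefer sucrose or maltose, so coffee needs its own test.

**Question 2. How should she run that test?**

1. Leave the multiplication medium unchanged.
2. Prepare her usual conversion medium with either 30 g/L sucrose or 30 g/L glucose as the only sugar, adding a maltose treatment if material allows.
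3. Count embryos of matching stage into at least three flasks per treatment.
4. Keep density, light, temperature and medium renewal identical.
5. Record conversion, taproot thickness, branching and glassiness.
6. Pot and harden all groups alike, then count survivors from each flask.

To examine osmotic effects, she also needs equimolar controls. At 30 g/L, glucose is about 167 mM and sucrose about 88 mM, so about 15.8 g/L glucose matches the sucrose.

**Question 3. How should she choose a medium and size the batch?**

She should calculate overall yield as the conversion fraction multiplied by the survival fraction, and choose the sugar with the highest yield across replicate flasks. The number of embryos required is 600 divided by that yield. Dividing by conversion alone would ignore every death after potting.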